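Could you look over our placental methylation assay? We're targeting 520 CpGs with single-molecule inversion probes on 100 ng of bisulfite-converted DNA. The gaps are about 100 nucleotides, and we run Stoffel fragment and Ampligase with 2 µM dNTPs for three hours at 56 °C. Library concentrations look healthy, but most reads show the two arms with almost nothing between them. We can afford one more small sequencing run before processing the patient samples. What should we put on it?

Most people would first add more dNTP, reading empty circles as a sign of a starved polymerase. I would go down instead. Your targets need under 3 fmol in total, and even 5 nM in 25 µL provides 125 fmol. Full-length circles are competing with side products, and extra nucleotide can shift the outcome against them.

Make 5–50 nM your working range, extend the fill to 16 hours, and cool it to 50 °C. Reports from other labs conflict, so use your run to verify this. Give the complete pool 5, 50 and 500 nM at 50 and at 53 °C, as the best concentration can move with temperature.

Don't rank the libraries by concentration. Count reads with inserts, empties with fewer than five bases between arms, and unrelated reads, and look for arms from different probes. From the conditions with high insert fractions, choose the one with the broadest target coverage.

Even then, roughly half of an unbalanced panel may miss 20 reads. If all 520 sites are essential, consider multiplex amplicon sequencing.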